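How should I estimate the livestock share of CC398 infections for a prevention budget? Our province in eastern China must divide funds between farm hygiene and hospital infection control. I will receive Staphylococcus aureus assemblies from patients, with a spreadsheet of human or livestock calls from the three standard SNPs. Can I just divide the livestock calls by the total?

That fraction measures only the classic livestock lineage and could shortchange farms. China has another, mostly animal clade that types as "human", just as hospital MRSA does. Put your human-called isolates in a recombination-masked tree with classic references and regional animal and human genomes, including methicillin-susceptible ones. An incomplete immune evasion cluster (scn, chp, sak) plus tet(L) supports livestock association. Calculate (classic livestock isolates + regional animal clade isolates) / total. Membership does not establish a patient's animal exposure, so give the planners this figure as the share in livestock-associated lineages.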